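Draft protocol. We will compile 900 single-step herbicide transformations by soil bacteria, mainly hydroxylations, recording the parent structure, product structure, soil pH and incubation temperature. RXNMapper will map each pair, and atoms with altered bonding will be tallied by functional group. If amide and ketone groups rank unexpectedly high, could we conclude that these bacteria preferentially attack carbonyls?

Comments. The products contain material whose source is not in the record. When software has to explain an output from an incomplete input, it may borrow something already present, making a bystander look like a participant.

The unrecorded material here is incoming oxygen, and a herbicide's carbonyl oxygen is available to borrow. Mapping it onto a new hydroxyl would invent bond changes at the carbonyl and inflate the very tally you hope to interpret. A high rank alone would not establish a bacterial preference.

On drug metabolism pairs, RXNMapper gives markedly fewer exact labels than maximum common substructure (MCS) alignment, and about three times as many partly correct ones, probably through such borrowing. LocalMapper matches MCS, so the weakness is not common to all learned mappers. For soil records this is a suspicion, which should be tested as follows.

1. Repeat the tally with MCS, keeping the labelling rule unchanged.
2. Have a chemist label a random sample without seeing either output, and score exact, partial and neighbour-only matches separately.
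3. Inspect partial matches for parent oxygens mapped into new hydroxyls. If these explain the excess, it should shrink under MCS.
4. Claim a carbonyl preference only if it survives realignment and appears in the chemist's labels.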